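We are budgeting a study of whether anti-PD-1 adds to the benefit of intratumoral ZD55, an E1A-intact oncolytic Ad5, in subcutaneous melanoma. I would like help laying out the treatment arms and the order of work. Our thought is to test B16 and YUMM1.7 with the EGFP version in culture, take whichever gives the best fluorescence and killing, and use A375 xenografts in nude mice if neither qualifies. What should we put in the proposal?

Picking the brightest, most readily killed line is customary, but here it could cost you a responsive model and leave you testing anti-PD-1 in mice deficient in T cells. B16 gives essentially no fluorescence or death with ZD55 at 1,000 PFU per cell. It nevertheless makes E1A and upregulates surface MHC I and CD80, and its injected tumors show a strong, CD8-dependent response. Efficacy is much weaker in nude mice and in uninjected distant tumors.

Remove the xenograft fallback and budget for B16, which needs no further qualification. If you want YUMM1.7 too, fund a small pilot in immunocompetent animals first. Start at about 80 mm³ and compare vehicle with 7.5 × 10^8 PFU in 50 μL, injected into the tumor daily for five days. Nobody has shown that this selects models better than other approaches, but it asks directly about response, whereas an E1A blot only exposes some missed entry. Include YUMM1.7 if it responds.

Build the main study in C57BL/6 mice with control, virus, antibody and combination arms, and make growth of the injected tumor your primary endpoint.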